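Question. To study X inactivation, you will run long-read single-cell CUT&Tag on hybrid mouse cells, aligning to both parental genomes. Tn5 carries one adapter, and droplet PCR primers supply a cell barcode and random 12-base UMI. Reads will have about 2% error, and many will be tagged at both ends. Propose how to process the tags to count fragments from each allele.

Model answer. Reference bias is the familiar concern in allelic counting, but aligning to both parents addresses it.

The tags need more thought, because they sit on strands with self-complementary ends. When such ends meet, one can probably be extended using the other's label as a template, so two labels needn't mean two labelling events. Here the adapter sequences would meet, and the barcode and UMI would be reproduced. Calling these repeats artifacts would sacrifice roughly half the usable data, and weak signal from one allele could be missed.

Processing should assume that most dual-barcode reads normally have matching UMIs, about 80% on one platform. Extract both tags, reverse-complement one, and reconcile the cell barcodes, setting aside irreconcilable pairs. Call UMI matches by edit distance, since errors will spoil nearly 40% of true pairs, and choose a cutoff rarely met by UMIs shuffled within a cell. Count each allele's fragments by cell barcode and insertion coordinates, because repriming may add further UMIs. Include matched, unmatched and single-barcode reads, and in the matched class use each UMI copy to correct the other.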